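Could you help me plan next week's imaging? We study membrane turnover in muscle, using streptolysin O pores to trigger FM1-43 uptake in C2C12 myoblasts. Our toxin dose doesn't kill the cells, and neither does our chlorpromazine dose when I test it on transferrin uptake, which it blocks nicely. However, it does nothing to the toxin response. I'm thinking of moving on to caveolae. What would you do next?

Before moving on, check whether the two agents damage myoblasts when combined, because injury-related dye entry could hide inhibition. The evidence comes only from another toxin in glia, so test it directly.

Run vehicle, drug, toxin and both at your current toxin dose and several lower ones. Count the fraction of cells admitting propidium iodide during uptake. Judge inhibition only where uptake is still stimulated, staining remains below about 5%, and chlorpromazine adds no injury. If no dose meets those conditions, use another inhibitor. Until then, clathrin remains a candidate.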